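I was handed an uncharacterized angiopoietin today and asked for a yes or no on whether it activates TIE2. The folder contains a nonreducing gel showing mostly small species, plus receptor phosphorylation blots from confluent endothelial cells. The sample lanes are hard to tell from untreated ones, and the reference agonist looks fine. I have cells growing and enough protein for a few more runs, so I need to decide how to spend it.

Most people would repeat the blot with more ligand. But if this protein activates only a little TIE2 at junctions, I would again be burying that signal under the rest of the receptor. I will instead treat confluent coverslips for an hour and stain phosphorylated and total TIE2. I'll trace contacts using only the total channel, then take the background-subtracted phospho-to-total ratio inside them. A consistent rise above vehicle in three independent runs earns a yes, even with flat blots. I can say no for these conditions only if that ratio stays flat while angiopoietin-1 raises it.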